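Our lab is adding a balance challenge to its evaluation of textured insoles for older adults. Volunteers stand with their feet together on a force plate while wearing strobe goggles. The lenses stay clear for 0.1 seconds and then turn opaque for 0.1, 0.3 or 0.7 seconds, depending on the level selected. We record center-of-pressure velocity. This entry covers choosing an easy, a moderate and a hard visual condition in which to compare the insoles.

1. Convert each level into occluded fraction, opaque / (clear + opaque), and frequency, 1 / (clear + opaque), using seconds. Ours give 50% at 5 Hz, 75% at 2.5 Hz and 87.5% at 1.25 Hz. Higher levels hide more but flicker more slowly, so the dial does not rank difficulty.

2. Pilot all three alongside eyes-open and eyes-closed trials. In healthy young adults on one leg on firm ground, sway plateaus by about 50% occlusion. Older adults on two feet may respond differently, so their pattern must be measured.

3. Counterbalance the order and log failed attempts, because practice and fatigue can masquerade as differences between levels.

4. Compute 100 × (condition − baseline) / baseline against eyes-open velocity, and inspect the raw values too. Analyze levels as categories, since a slope would assume the ranking you are checking.

5. Assign difficulty labels only if the velocities support them. Otherwise, keep one strobe condition or pilot flicker-free dimming, which reduces vision without introducing a changing rhythm.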